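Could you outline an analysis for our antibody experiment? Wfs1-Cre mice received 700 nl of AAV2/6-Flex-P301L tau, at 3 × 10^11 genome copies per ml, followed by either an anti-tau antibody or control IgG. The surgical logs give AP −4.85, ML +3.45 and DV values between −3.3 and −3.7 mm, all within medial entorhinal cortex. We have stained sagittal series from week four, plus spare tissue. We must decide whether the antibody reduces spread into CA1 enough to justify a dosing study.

The usual first move is to compare mean CA1 counts between treatments, on the assumption that Wfs1-Cre sends tau to the same place in every mouse. Across your depths, it does not. DV −3.3 produces CA1-selective spread, while −3.7 produces dentate spread with weaker CA1 labeling. An excess of deep injections in the antibody arm could imitate protection, and an excess among controls could hide it.

Placement therefore comes first. Give the entorhinal images to someone blind to both treatment and hippocampal staining. Have them locate each injection's center and ventral extent, then classify it as dorsal or ventral. The logs record only where the needle was aimed. Tabulate placement against treatment, and do not merge the classes.

Next, quantify CA1 and the dentate throughout the series, from about 0.9 to 3.2 mm lateral. A soma is positive if its human tau signal reaches twice that of negative neurons in the same image. Divide each count by subfield area, and subtract dentate density from CA1 density for each mouse. Among controls, expect a positive difference dorsally and, more tentatively, a negative one ventrally.

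Then establish that you are counting transferred tau. CA1 expresses Wfs1, so run in situ hybridization for transgene RNA. After dorsal injections, direct expression should account for only a small share of positive cells. Additional mice taken at one week should have tau largely confined to entorhinal neurons.

Now estimate the antibody's effect on CA1 density among dorsal animals. Report ventral animals separately, showing both subfields. Do not rescale their counts, because the evidence is too sparse to supply a conversion ratio.

Proceed to dosing if a worthwhile reduction holds between comparable placements. If treatment and placement largely coincide, repeat at −3.3. Before either, pilot both depths with a Cre-dependent reporter and Wfs1 and reelin staining, checking for axons in CA1 stratum lacunosum versus the dentate molecular layer.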